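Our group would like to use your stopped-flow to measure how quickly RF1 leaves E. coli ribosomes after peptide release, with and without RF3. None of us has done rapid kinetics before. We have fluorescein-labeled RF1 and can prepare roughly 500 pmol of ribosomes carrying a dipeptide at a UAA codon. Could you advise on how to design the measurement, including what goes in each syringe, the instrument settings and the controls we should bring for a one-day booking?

I'd use a chase, starting termination in the instrument. Freshly terminated ribosomes appear to need an RF3-independent activation step before RF1 leaves, which preincubating with RF1 would hide.

Using sequential mixing, combine 200 nM complexes 1:1 with 160 nM labeled RF1 and allow 3 seconds for binding and peptide release. Then mix 1:1 with 2 µM unlabeled RF1 to block rebinding and 1 mM GTP, with or without 2 µM RF3, in identical buffer. Budget for roughly 15 to 20 shots.

Hold 20°C, exciting at 470 nm with a 500 nm long-pass emission filter. Average three 300 second shots with logarithmic sampling, even with RF3. Plan for activation taking roughly 30 seconds. At 30°C it takes about one and would largely finish before the chase.

Bring controls lacking ribosomes, chase (to measure bleaching) and GTP, plus spare labeled RF1 for setting the detector. Include a sample preincubated with labeled RF1, which should skip the delay.

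Before booking, confirm in a fluorometer that binding changes the fluorescence and the chase reverses it. Otherwise, try anisotropy or a quencher on the ribosome.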